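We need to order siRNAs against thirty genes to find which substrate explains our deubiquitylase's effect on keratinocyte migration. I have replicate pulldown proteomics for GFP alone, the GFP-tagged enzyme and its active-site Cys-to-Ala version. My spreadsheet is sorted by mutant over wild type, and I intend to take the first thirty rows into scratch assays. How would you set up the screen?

Rebuild the gene list before ordering, because the screen cannot find a substrate you left out. Your sorting buries proteins that bind only the active enzyme. These can be real substrates, lost from the alanine mutant probably because free ubiquitin occupies it.

Compare each bait with GFP alone, and pool everything enriched at least twofold at a 5% false discovery rate in either comparison. Annotate the pool with bait-normalised log2(mutant/wild type), retaining reproducible wild-type hits that have no mutant value.

Such losses are not known to be common, so let a ubiquitin blot of spare eluate guide the order. If the mutant alone shows strong bands at 8–17 kDa, give wild-type-only binders the first places. If it shows a high-molecular-weight smear instead, favour mutant-enriched proteins. Without a blot, draw from both groups and from strong shared binders.

Then screen with at least two independent siRNAs per gene, including non-targeting and enzyme-knockdown wells on every plate. Before calling a migration hit a substrate, confirm endogenous binding and test whether recombinant enzyme removes its ubiquitin.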